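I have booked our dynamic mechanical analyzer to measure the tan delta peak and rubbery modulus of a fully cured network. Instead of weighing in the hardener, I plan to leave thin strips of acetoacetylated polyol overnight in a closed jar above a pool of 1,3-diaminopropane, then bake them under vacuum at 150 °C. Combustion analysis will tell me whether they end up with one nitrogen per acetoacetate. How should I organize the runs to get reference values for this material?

Control the dose before you run anything. A pool of diamine can load the strips far beyond stoichiometry, leaving many molecules anchored by just one nitrogen. With this diamine, the loose end probably adds to its own enamine to give a six-membered aminal. Baking does not reliably recover those sites as crosslinks, even in thin strips, so your reference could have a depressed Tg while combustion analysis looks perfect.

Prepare weighed mixtures at 1.0, 1.2, 1.5, 2.0 and 2.5 amine groups per acetoacetate, counting two groups per molecule. Make a matching series with a long ether diamine, and strip everything to constant mass, including your vapor-treated pieces.

Use one frequency and heating rate throughout. Record the position and width of the tan delta peak and the rubbery modulus. Expect the transition temperature to crest near stoichiometry with diaminopropane and level off with the long diamine. Take your reference from the crest, using modulus to judge crosslinking.

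The ring explanation is not proven, so check the vapor-treated strips by infrared for a returning 1739 cm⁻¹ band accompanied by one near 1238 cm⁻¹.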